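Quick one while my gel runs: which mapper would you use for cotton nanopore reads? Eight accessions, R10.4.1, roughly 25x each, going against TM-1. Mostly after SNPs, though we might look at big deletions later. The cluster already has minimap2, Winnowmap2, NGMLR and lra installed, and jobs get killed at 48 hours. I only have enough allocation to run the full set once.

Use minimap2. It's fast, and Clair3 for SNPs and Sniffles2 for deletions both work well from the same BAMs. Use -ax lr:hq for Q20 or better reads with version 2.27 onwards, otherwise -ax map-ont. Add -Y, --MD and a read group, and pipe into samtools sort.

Submit one job per accession with about 32 cores and 64 GB, which should finish well within 48 hours. Map against the whole TM-1 assembly so that A and D reads can find their own subgenome. Winnowmap2 is built for long repeats, but it can't correctly place reads from sequence TM-1 lacks, and may give worse SNP calls in plants that diverge from their reference. That's uncertain for cotton nanopore reads, but it also costs more, so I'd skip it along with NGMLR and lra here.

Before spending the allocation, time 5% of one accession, and reserve enough for Clair3, which can cost more than the mapping. Match its model to your basecaller.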